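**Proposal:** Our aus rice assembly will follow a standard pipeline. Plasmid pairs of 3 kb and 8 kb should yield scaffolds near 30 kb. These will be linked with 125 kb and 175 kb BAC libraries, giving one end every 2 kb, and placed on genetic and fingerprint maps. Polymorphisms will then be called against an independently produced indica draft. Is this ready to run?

**Review:** The pipeline moves abruptly from small building blocks to links four to six times their size. Across a step that large, blocks acquire distant partners without being attached to adjacent ones. A single region can then emerge as several staggered chains, all reserving space for one another's contents.

Your 30 kb scaffolds would be dealt out in this way by both BAC libraries. The super-scaffolds would look impressively long while greatly overstating physical distance in total and separating real neighbours. An end every 2 kb is no assurance against that, and the fingerprint map is too coarse to correct it.

I would approve the plan once it links the intermediate range before the BAC stage. Bring the indica draft forward for this purpose, after checking collinearity against the genetic map. Even a fragmented draft will cross many of your breaks. Join aus scaffolds that anchor uniquely and consecutively to one indica scaffold, requiring two pieces of evidence per join. Accept its order, orientation and approximate gaps, but copy none of its bases, which would corrupt your polymorphism calls. Follow with the 125 kb library and then the 175 kb library, and confirm that the combined span is near the expected genome size before map placement.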